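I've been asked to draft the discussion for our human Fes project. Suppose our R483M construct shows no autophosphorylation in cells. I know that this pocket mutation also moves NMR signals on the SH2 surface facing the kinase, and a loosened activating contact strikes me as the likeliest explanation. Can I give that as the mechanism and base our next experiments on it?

No, I can only offer it as a possibility. R483M abolishes binding, impairs activity and shifts G463 and E469 signals in the unliganded, isolated domain. Those shifts might harmlessly reflect the missing charge, leaving lost binding responsible.

I'll map our ligand-free HSQC differences onto the interface, then compare purified mutant and wild-type initial rates on a short unprimed peptide without ligand, matching amounts and activation-loop phosphorylation. A deficit would suggest a binding-independent fault. The draft will call the mechanism unresolved, and that assay comes next.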